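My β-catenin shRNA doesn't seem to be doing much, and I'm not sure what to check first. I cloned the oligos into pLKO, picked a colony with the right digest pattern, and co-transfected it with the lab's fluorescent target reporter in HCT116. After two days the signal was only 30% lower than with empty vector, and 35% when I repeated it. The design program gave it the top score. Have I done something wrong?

Probably not. A repeatable 30 to 35% most often means a mediocre hairpin, and top-scoring designs quite often disappoint. I'd order three or four more now, preferably including published, validated CTNNB1 hairpins, and make a few checks while you wait.

First, sequence your clone from the U6 promoter, because a digest won't reveal the single-base errors that are common in long oligos. Ask for the difficult-template protocol if the read stalls in the hairpin, and pick another colony if it's wrong. Also check the reporter map for your exact target in the sense orientation, since a UTR hairpin won't match a coding-only reporter. If it is actually a TCF-responsive reporter, it measures signalling indirectly, and two days may be too soon because both β-catenin and the fluorescent protein must decay. Read that at 72 to 96 hours.

Next, check whether the assay can show strong knockdown. Run your hairpin beside a non-targeting hairpin and a proven one against the fluorescent protein. In a 24-well plate, try 50 ng reporter, 400 ng hairpin and 50 ng of a second-colour plasmid, and read at 48 and 72 hours. Gate on the second colour, because gating on the reporter excludes the best-silenced cells. If both hairpins are weak, reduce the reporter further and check transfection efficiency and detector saturation. If the positive control gives around 80% or more and yours stays low, replace your hairpin, unless the reporter carries about 1.5 kb or more of target after the fluorescent protein's stop codon. Long inserts can understate knockdown, especially at distant sites, so in that case first retest on a roughly 500 bp fragment containing your site, or go straight to the endogenous gene.

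The deciding test is endogenous β-catenin. Package the hairpins as lentivirus, transduce HCT116, select with puromycin (usually 1 to 2 µg/ml, confirmed by a kill curve), and run qPCR and a western about four to five days after infection. AXIN2 mRNA is a useful check that signalling has fallen. Use early pools, since cells with poor knockdown can take over, and keep two independent hairpins that work. If you only need a short experiment, a validated siRNA pool at 10 to 20 nM is quicker.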